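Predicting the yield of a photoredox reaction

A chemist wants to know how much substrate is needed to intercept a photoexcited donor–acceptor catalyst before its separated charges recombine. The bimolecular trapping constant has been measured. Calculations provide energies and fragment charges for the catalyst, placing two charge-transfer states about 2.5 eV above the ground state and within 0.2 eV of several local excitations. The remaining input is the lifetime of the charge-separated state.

Such calculated states arise as mixtures of local and charge-transfer configurations. Mixing contaminates transition charges, and two-state fragment charge difference multiplies that error by the large ground-state gap. Even fairly pure states can give recombination couplings 30 to 100 times too large, inflating the required concentration thousands of times. Separation couplings shift only up to about threefold either way.

Instead, diagonalize the donor-minus-acceptor charge matrix over the ground and all low-lying states. Transform the Hamiltonian accordingly, rediagonalize within the neutral and charge-transfer blocks, and read couplings between blocks. Evidence is mixed, so add states until couplings stabilize and check against a measured lifetime.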